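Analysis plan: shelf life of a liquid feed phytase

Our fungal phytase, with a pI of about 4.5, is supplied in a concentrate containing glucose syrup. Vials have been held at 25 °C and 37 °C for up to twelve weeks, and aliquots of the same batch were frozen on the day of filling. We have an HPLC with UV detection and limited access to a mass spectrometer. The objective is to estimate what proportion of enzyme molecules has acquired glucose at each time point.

Glycation will be measured on intact phytase by boronate affinity chromatography. We will optimize loading salt first, because the customary 250 mM ammonium acetate and added magnesium can retain unglycated acidic protein and inflate the estimate. Our starting settings derive from one enzyme on one column type and need verification for phytase.

1. All samples will undergo size exclusion to remove sugars and UV-absorbing additives.
2. The initial loading buffer will be 100 mM ammonium acetate (7.71 g/L), adjusted to pH 8.6 with sodium hydroxide, without other salts. The eluent will also contain 400 mM sorbitol (72.9 g/L).
3. A 7.5 × 75 mm TSKgel Boronate-5PW column will run at 0.8 mL/min and 40 °C. Each cycle will comprise 6 minutes of loading, 10 of elution and 5 of cleaning with 100 mM acetic acid, followed by re-equilibration.
4. Frozen and twelve-week samples will be injected repeatedly at several ammonium acetate concentrations. We will adopt the concentration giving the least control binding with repeatable areas.
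5. Sorbitol will be increased to verify that the bound area has plateaued, since incomplete elution understates glycation.
6. Both fractions will be examined by intact mass spectrometry. Only substantial glycated protein (+162 Da per glucose) in the flow-through will justify considering more salt. The bound fraction will be checked for unglycated species, including stress-induced −18 Da variants, which control subtraction cannot correct.
7. Apparent glycated fraction will be calculated from blank-corrected 280 nm traces as bound area / (bound area + flow-through area). The frozen control's value will accompany every result.

If activity is to be measured and the phytase proves alkali-sensitive, fractions will be acidified immediately with acetic acid. Loading will remain alkaline to preserve binding.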